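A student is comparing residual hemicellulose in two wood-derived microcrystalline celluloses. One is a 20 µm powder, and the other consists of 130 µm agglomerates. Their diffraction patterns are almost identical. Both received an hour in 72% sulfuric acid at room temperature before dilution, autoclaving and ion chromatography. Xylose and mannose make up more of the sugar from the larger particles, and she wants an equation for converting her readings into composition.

The usual calculation divides each sugar by the total detected, which wrongly assumes that everything must have dissolved. Coarse agglomerates can resist an hour's swelling even when an equally crystalline powder dissolves, probably because acid penetrates them slowly.

Suppose the dry powder contains mass fractions g of glucan and h of hemicellulose. The hemicellulose is released readily, but only a fraction f of the glucan follows. Total recovery is then T = fg + h, and the apparent hemicellulose share is h/T. As a matter of arithmetic, recovering four fifths of the mass would inflate that share by a quarter.

She therefore needs T itself. Concentration c, hydrolysate volume V and dilution factor D give the sugar mass, cVD. Dividing by the standard's fractional recovery R corrects for destruction. Multiplying by a, which is 0.90 for hexoses and 0.88 for pentoses, removes the water gained in hydrolysis. For dry mass m:

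Polymer % = 100 × cVDa ÷ (mR).

These percentages add up to 100T, which should approach 100. Raising f requires a change at the bench:

1. Ball-mill the coarse grade, dry it, and accurately weigh three portions of about 5 mg.
2. Wet each thoroughly with 50 µL of 72% (w/w) sulfuric acid.
3. Allow four hours at room temperature, stirring now and then. Warmer swelling needs its own validation.
4. Cautiously dilute with 1.45 mL of water, then autoclave beside recovery standards for an hour at 121 °C.
5. Spin, note any sediment, and measure the dissolved sugars.

The model supplies its own test. She should run one-hour portions in parallel, using the fine powder as a control. If time limits f, glucose per milligram will climb while xylose and mannose hold level. Declining xylose would indicate degradation.

Support for four hours is narrow and does not separate milling from time. If T stays several percent short, she should check lignin and extractives and state the gap.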